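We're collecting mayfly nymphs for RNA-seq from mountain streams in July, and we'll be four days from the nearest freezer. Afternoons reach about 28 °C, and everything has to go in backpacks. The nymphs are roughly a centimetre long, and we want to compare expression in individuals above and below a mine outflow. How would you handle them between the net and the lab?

I would preserve them in RNAlater at the stream, cut open and kept cool. It protects RNA for about a week at 25 °C but only a day at 37 °C, so four days is workable if the packs do not heat up.

1. Prefill 2 mL screw-cap tubes with 1.5 mL, giving at least ten volumes per nymph.
2. Sort in shaded water from the collection site and preserve within a fixed time, ideally ten minutes, to limit handling responses.
3. Match species and size, skip nymphs with dark wing pads, and sample both reaches at similar times of day. Take 10 to 12 per site to sequence at least six.
4. Photograph, blot and cut each into two or three pieces, because the cuticle blocks penetration. Submerge immediately, one animal per tube, cleaning tools between animals.
5. Carry tubes in a vacuum flask of cold stream water, refreshed morning and evening.
6. At the lab, remove the liquid and freeze at minus 80 °C. Confirm species by COI, since cryptic species could mimic a mine effect.

DNA/RNA Shield is better if cooling is unreliable, provided you crush the nymphs in it. Trial your choice on local nymphs for four days at 28 °C beforehand, and record temperature, pH and conductivity at each site, taking filtered water for metals.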